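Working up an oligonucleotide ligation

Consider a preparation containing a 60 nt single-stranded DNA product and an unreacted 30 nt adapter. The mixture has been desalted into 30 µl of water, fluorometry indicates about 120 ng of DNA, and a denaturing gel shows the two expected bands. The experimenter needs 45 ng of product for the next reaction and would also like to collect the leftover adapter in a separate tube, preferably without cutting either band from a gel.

Short single strands bind SPRI beads only when the isopropanol concentration is high enough for their length. At 7.5% PEG, the midpoint of binding lies near 39% for 58 nt, 48% for 37 nt and 53% for 30 nt. A seemingly generous 40% therefore leaves almost all of a 30-mer in solution. This defeats a casual attempt to recover everything, but it allows two lengths to be collected in turn.

First, choose a concentration at which only the longer strand binds well. Here 44% should capture about nine-tenths of the product and around a twentieth of the adapter. Going lower improves purity at the expense of yield.

Second, calculate the total volume as V = X/(0.625 − Q/100), where X is the sample volume and Q is the isopropanol percentage. The additions are 0.375V of beads in 20% PEG and 2.5 M NaCl, and QV/100 of pure isopropanol. This sample takes 61 µl and 71 µl, respectively. Mix, allow binding, and transfer the supernatant to another tube on the magnet. Wash the beads and elute the product.

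Third, bring that supernatant to 54.5%. Using the original 30 µl gives V = 375 µl, so a further 80 µl of beads and 133 µl of isopropanol are needed. Expect somewhat over half of the adapter back, contaminated by any product that escaped earlier.

Fourth, divide each required amount by its own fractional recovery. Obtaining 45 ng of product takes about 50 ng of that strand, whereas the adapter calls for nearly twice the amount wanted.

Finally, check the conditions, since these estimates rest on one bead formulation. Measure recovery of each oligo alone by fluorometry at 41%, 44% and 47%, and then inspect the separated mixture on a gel. Recalibrate for RNA, duplexes, modified oligos or buffers containing PEG. Strands near 20 nt recover poorly, and lengths much less than 20 nt apart do not separate cleanly.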